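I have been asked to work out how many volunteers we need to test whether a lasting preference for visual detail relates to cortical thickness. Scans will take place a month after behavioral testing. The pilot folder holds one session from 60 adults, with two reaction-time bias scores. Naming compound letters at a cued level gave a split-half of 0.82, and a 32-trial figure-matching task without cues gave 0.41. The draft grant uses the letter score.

My power calculation needs the share of each score that lasts. Retest is roughly true-score stability times corrected split-half reliability, and stability depends heavily on the task. Cued letter bias retests around 0.3-0.4 however consistent it looks, so using 0.82 would leave us underpowered. Uncued matching may reach 0.6-0.7, and our 0.41, even corrected, is too imprecise to exclude that.

I'll propose matching and multiply the hypothesized correlation by √0.6 before calculating sample size. That figure has limited support, so I'll retest the pilot volunteers before we commit.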